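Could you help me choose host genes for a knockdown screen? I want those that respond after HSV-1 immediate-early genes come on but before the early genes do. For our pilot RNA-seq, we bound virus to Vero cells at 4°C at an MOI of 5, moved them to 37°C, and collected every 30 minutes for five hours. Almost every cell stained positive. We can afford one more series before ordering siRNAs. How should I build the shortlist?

Spend that series on a tighter infection, because your shortlist depends on separating neighboring stages. Under your conditions, cells can begin expression three hours apart, so consecutive events overlap in pooled RNA. An acid wash is unlikely to rescue this, as much of the scatter appears to develop after genomes reach the nucleus.

The main change is to run at 39°C. First check that it narrows onset relative to 37°C, using single-cell imaging of a native viral gene. The evidence mostly involves the heat-responsive CMV promoter and is weak for later stages.

Then bind at an MOI of about 20 for an hour at 4°C, rocking every 15 minutes. Your staining shows that cells got infected, but extra virus still shortens the lag between the first starters and the median cell. Wash once with cold PBS, bring the cultures rapidly to 39°C, and start the clock. Keep the remaining plates warm during each harvest.

Sequence 39°C mocks at every time so that you don't screen genes responding only to heat. Shortlist those that depart from mock between the immediate-early and early rises.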